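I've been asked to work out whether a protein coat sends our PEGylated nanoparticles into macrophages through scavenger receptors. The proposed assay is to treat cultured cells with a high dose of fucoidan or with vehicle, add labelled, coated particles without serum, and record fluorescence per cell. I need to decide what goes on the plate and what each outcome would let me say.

I can't assume that fucoidan only reduces uptake. At high dose it increases uptake of bare PEG-b-PPS polymersomes in serum-free RAW 264.7 cells, by an unknown mechanism. Whether that carries over to other cells, materials or fucoidan preparations is open, so I need to check ours.

For each surface, I'll give washed cells bare or coated particles, each with and without the same fucoidan dose. I'll subtract cell-only background from the medians and check viability and surface SR-A1. If I titrate, bare particles go in at every dose, and I won't make much of a low-dose negative.

The bare result determines my reading. If it rises and the coated result falls, I have support for a coating-dependent, fucoidan-sensitive route. If it rises and the coated result is flat or higher, I can't exclude receptors. If it doesn't move, I see no sign of this complication. If it falls, I can't attribute inhibition solely to the protein.

I'll set aside uncoated particles before starting the coating.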